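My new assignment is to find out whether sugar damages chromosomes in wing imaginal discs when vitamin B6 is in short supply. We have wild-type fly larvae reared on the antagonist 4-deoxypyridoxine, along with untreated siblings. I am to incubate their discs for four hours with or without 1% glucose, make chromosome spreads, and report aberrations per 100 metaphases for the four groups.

Most people would give every dish 10 µM colchicine for the last 90 minutes and assume equal arrest. I should test that assumption. In pyridoxal kinase mutant brains, which are short of active B6, glucose leaves roughly two in five mitotic cells with spindles despite that treatment. My key group could likewise yield fewer scorable metaphases.

The effect is not established for discs or antagonists, so I will start by staining colchicine-treated discs from each group for tubulin. I will divide mitotic cells with spindles by all mitotic cells, and look for anaphases.

If the spindles are gone, the usual protocol stands. If they persist, I will try 1.7 mM tyrosine for the full four hours, which roughly halves resistance in mutant brains. I will adopt it, in all four groups, only if it reduces spindle survival here and breakage is similar with and without it.

Pyridoxal phosphate might also improve arrest, but it can suppress the damage I am counting. I will keep it for a separate rescue control.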